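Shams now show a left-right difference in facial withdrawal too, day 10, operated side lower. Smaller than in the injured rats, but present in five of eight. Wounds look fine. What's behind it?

Most likely the sham surgery itself. Dissection and retraction can leave deep inflammation or mild nerve irritation at day 10 under well-healed skin. Retest blind on days 14 and 21, alternating which side goes first, alongside a few unoperated rats.

A fading difference suggests surgical inflammation, so minimise retraction and use a later comparison point. If it persists, suspect nerve injury, check the ganglia for ATF3, and expose the nerve without lifting or stretching it in future shams. If unoperated rats show it too, look at your approach angle and testing order.

Check baselines as well, since five of eight could be chance if the differences are only one filament step. Keep all the shams in the analysis, as your injury effect is whatever exceeds theirs. Measure that as each side's change from baseline, because in injured rats the opposite side's threshold may rise and exaggerate the gap.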